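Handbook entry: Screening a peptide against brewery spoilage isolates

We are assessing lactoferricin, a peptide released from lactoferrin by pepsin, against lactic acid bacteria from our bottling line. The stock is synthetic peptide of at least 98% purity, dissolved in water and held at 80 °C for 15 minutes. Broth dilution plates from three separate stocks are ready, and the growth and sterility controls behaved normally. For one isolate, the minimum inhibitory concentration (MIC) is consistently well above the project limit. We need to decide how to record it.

Most people would first compare the MIC with the limit and record a miss, and that is correct here.

1. Confirm what was heated. Heating can greatly weaken a crude pepsin digest of lactoferrin, whose activity may depend on larger fragments or on peptides acting together. Such a digest deserves an unheated retest before rejection. This stock contains purified lactoferricin, which tolerates the treatment, so there are no other digest components to lose.
2. Read all plates at the same inhibition endpoint used to set the project limit, because partial and complete inhibition can require different concentrations.
3. Compare the three stocks. Treat a difference of one twofold dilution as ordinary assay noise.
4. Report the MIC with the isolate, medium and endpoint, and mark the peptide as missing the limit for this isolate. The controls passed and the stocks agree, so no additional preparation is needed.
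5. Judge the remaining isolates individually, because susceptibility varies between organisms. Confirm any promising activity in beer.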